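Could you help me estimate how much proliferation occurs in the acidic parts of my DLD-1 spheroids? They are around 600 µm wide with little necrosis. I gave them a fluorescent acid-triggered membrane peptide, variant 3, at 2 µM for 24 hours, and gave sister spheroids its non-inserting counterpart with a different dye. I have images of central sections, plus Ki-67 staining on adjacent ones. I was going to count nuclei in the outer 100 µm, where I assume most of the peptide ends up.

After a day of labeling, this peptide, pHLIP, is expected to be far brighter in the core of a large, viable spheroid than at its edge. Acid-driven insertion probably holds it in place, letting signal accumulate despite limited penetration. Your proposed band would cover the nonspecifically coated rim and the dim zone at about 50-100 µm, giving you a proliferation index for the wrong cells.

Build the counting mask first. Subtract background from the equatorial images and average probe intensity P and control intensity K in 20 µm bins of depth d. Correct for the two dyes with S(d) = P(d) − K(d) × P(rim)/K(rim), taking the outer 50 µm as the rim. Outline the interior where S rises past the dip while K remains low.

Transfer that outline to the adjacent section and divide Ki-67-positive nuclei by all nuclei inside it. Score the outer zones separately.

These depths come from a single colorectal line, so let your own curves set the borders, and confirm that the control leaves the core unlabeled.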